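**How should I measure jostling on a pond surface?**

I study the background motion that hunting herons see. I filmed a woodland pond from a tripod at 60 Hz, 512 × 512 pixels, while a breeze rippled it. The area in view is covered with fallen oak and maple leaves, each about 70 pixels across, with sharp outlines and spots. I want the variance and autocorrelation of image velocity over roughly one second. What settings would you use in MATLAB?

**Best answer**

Use Kanade-Lucas-Tomasi (KLT) point tracking with the ordinary settings for solid objects:

```matlab
tracker = vision.PointTracker('BlockSize',[31 31], ...
    'NumPyramidLevels',3,'MaxBidirectionalError',0.25);
```

Pond footage needs different treatment when ripples are the only thing to follow. They resemble one another and keep deforming, so the tracker can jump to the wrong one. That calls for a window of about 129 × 129 pixels, one pyramid level and a forward-backward limit near 8 pixels.

Your view, however, is covered with leaves. Their corners and spots stay recognizable between frames, so a small window has something definite to match. Enlarging it would blend the movements of neighboring leaves.

Detect minimum-eigenvalue features in the middle of each interval and follow them 32 frames in each direction, repeating for many seed frames. Calculate v(t) = x(t+1) − x(t), then subtract the mean over all tracks. Removing each track's own mean would create anticorrelation at long lags. Overlay the points to confirm that they stay on their leaves, and remember that keeping only complete tracks tends to understate variance.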